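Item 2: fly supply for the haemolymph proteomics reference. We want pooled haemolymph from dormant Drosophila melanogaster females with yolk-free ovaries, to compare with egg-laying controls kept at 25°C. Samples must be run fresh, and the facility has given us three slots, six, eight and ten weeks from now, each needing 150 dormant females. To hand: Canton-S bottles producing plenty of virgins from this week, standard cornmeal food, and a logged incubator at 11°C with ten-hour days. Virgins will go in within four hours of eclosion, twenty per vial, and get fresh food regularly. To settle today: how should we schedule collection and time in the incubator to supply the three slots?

The tempting schedule is to load this week's plentiful virgins together and withdraw 150 at each slot. Those females would then have spent about six, eight and ten weeks in the cold, so we need to consider what they become during that wait.

Entering within four hours of eclosion, they should have no yolk yet, and 11°C with ten-hour days is suitable for arresting their ovaries. The log covers unnoticed warming, while twenty per vial and regular fresh food deal with crowding and starvation. But dormancy in this species is shallow, and constant conditions do not guarantee a constant state. Females can resume yolk deposition while still in the cold, and by six to ten weeks that is a substantial risk. They could look perfectly healthy while no longer meeting our definition.

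Once bled into a pool, those females could not be identified or removed, and their haemolymph would pull the reference towards the egg-laying controls. Selecting only the remaining yolk-free flies would leave a shrinking, increasingly unusual subset, and the three samples would still differ in age and cold exposure. Harvesting early and freezing is excluded by the requirement for fresh samples.

Staggering the collections avoids this at little cost. Three weeks in the incubator is long enough to establish arrest and short enough that most females should remain in it. The bottles can be turned over routinely to provide fresh virgins when needed, with the 25°C controls raised to the same adult age for each slot.

So collect separate cohorts three, five and seven weeks from now, and give each three weeks at 11°C, using this week's flies as parents. Because some will die or escape arrest, load about 260 per cohort, or thirteen vials. On each sampling day, inspect the ovaries as the females are bled, keeping haemolymph in small batches on ice. Pool only batches whose donors are all yolk-free, switch to bleeding singly if yolky females are common, and draw on the spares to reach 150.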